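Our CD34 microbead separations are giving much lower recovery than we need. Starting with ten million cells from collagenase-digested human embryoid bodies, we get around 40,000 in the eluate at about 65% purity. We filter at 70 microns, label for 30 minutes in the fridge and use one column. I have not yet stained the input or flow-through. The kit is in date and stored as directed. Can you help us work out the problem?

You are recovering about 26,000 CD34+ cells, or 0.26% of the input, which could mean either a poor differentiation or a poor separation. Count and stain the input, flow-through and eluate, using a viability dye and a clone the beads don't block, such as 8G12 or 581.

1. The likeliest cause is too few CD34+ cells going in. If the input is around 0.5%, the column is doing reasonably well. Sample days 6 to 12 to find the peak, and check your BMP4 and VEGF.
2. Incomplete dissociation is next, especially if much stays on the filter. Follow collagenase with about five minutes of TrypLE, add DNase, and filter at 30 to 40 microns just before loading.
3. Many positives in the flow-through suggest weak labelling or retention. Use the full bead dose, usually 100 µL each of beads and FcR block with 300 µL cell suspension. Your 30 minutes in the fridge is fine.
4. Positives missing from both fractions suggest losses in washes or the column. Use cold, degassed buffer with 0.5% BSA and 2 mM EDTA, and plunge firmly away from the magnet.

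A second column should improve purity but costs cells, so fix the yield first. If the cells prove plentiful but CD34-dim, flow sorting is the better option.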